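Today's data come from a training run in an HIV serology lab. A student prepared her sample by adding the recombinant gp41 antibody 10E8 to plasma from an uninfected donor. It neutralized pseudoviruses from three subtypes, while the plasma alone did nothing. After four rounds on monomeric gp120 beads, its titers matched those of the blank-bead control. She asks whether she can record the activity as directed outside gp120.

Antibodies that depend on the N332 glycan supersite can stay in solution during gp120 adsorption, although their target lies on gp120. That matters when a broad plasma contains unknown antibodies. Perhaps half of N332-dependent plasmas deplete poorly, though labs disagree, so you would check yours against single and double glycan knockouts in several strains.

But look at what went into this tube. Its only neutralizing antibody is a known gp41 binder, so there is no N332 response to overlook. Her reading is right, and she can record it without testing mutants.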